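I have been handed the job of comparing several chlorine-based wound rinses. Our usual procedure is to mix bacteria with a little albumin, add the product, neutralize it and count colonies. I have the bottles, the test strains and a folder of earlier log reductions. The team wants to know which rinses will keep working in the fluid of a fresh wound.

These counts arise as bacteria and surrounding organic matter compete for limited chlorine. Exudate's protein fragments probably consume it faster than folded albumin does, so our procedure could exaggerate killing by several logs. Matching total protein with albumin and erythrocytes can overcorrect.

I therefore need peptides. I will suspend the cells in broth containing 20 g/L peptone, hold one volume with one of 3 g/L albumin for two minutes, then add eight of rinse. That leaves 2 g/L peptone and 0.3 g/L albumin. Evidence is limited, so I will check against equally diluted acute exudate.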